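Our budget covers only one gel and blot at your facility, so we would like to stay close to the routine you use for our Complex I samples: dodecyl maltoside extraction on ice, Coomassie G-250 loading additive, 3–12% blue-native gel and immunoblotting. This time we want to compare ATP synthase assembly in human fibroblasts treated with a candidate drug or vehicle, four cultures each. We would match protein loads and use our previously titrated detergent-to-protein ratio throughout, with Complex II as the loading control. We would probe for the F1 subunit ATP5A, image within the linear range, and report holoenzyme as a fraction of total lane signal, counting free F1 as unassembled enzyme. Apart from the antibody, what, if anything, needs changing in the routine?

Let's think about where ATP5A can end up. In the cell it sits mostly in complete ATP synthase, with perhaps some in F1 or F1 attached to the c-ring. Dodecyl maltoside will largely split dimers into monomers, but both count as holoenzyme, so that costs you nothing. Modest loading differences cancel in a within-lane fraction, and linear imaging takes care of saturation. Large and small species may transfer unequally, though on one blot that should shift both groups in the same direction.

But can ATP5A move from holoenzyme to free F1 after lysis? It can, because the head is held to the membrane sector by noncovalent contacts. Dodecyl maltoside strips stabilising lipids, and then Coomassie adds negative charge, making the mixture behave more like an anionic detergent. A fragile enzyme can shed F1, with or without its c-ring, and those pieces run where real assembly intermediates do. A ratio that works for Complex I doesn't establish that these contacts survive.

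Would the vehicle lanes cover that? Only if breakage were equal in both groups. A drug that alters membrane lipids or loosens the stator could leave the enzyme assembled in the cell, yet easier to break in the tube. You would see more free F1 in all four treated cultures, with Complex II unchanged, and call it failed assembly. Nothing on that blot would tell you otherwise, and you have no second gel.

So the handling needs to be gentler. Simply lowering the dodecyl maltoside risks leaving holoenzyme in the pellet while soluble F1 is still recovered, which gives the same misleading answer. Digitonin preserves these contacts better, and omitting the dye removes the other stress. ATP synthase carries enough charge to migrate without it. I'd expect broader bands, including Complex II, but holoenzyme and F1 should still separate, and your fraction doesn't depend on a sharp loading control.

I'd keep the eight cultures, the 3–12% gradient and the ATP5A readout, but extract with digitonin and run the gel clear-native, with no Coomassie in the sample or cathode buffer. Use one fixed ratio appropriate to digitonin, since your old one won't transfer, and count monomers, dimers and oligomers together as holoenzyme.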